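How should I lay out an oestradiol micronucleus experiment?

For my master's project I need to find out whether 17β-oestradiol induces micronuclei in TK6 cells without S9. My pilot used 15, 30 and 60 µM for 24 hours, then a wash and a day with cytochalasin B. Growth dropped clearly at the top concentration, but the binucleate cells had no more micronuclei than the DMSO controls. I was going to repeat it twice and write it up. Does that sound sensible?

Repeating that schedule could give you the same false negative three times. Oestradiol can need about 48 hours on the cells before micronuclei increase, and neither reduced growth nor a recovery day makes up for stopping early. It holds cells in G1, and one unproven explanation is that they need longer to get through mitosis while still exposed.

I would set up flasks at 100,000 cells/mL the day before treatment and run these side by side, with matched controls for every harvest:

- Treat for 48 hours and collect at hour 71. This is the arm you most need.
- Treat for 23 hours and collect at hour 46.
- Treat for 4 hours and collect at hour 27, to cover effects of brief, high doses.

Each treatment ends with a wash, and cytochalasin B (4.5 µg/mL) is present only from then until collection. Watch the 71-hour controls, which overgrow easily. Split them before they reach a million cells/mL and note the factor.

For toxicity, keep duplicate flasks free of cytochalasin B. Work out doublings as log2(final count × dilution factor/initial count), and relative population doubling as 100 × treated doublings/control doublings. Each arm should top out near 50%. Try closely spaced doses up to roughly 75 µM for both longer treatments, as oestradiol becomes little more toxic on day two.

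Over three independent experiments, look for a significant, dose-related rise that clears your lab's historical control range without excessive toxicity. A rise at 48 hours alone is a positive, reported with that exposure time. Write "negative without S9" only if every arm is valid and shows nothing, and then check p21 or cell cycle distribution in end-of-treatment samples. Pronounced arrest would leave the schedule in question, though it isn't evidence of genotoxicity.

In your thesis, justify going beyond the usual 1.5–2 cell cycles, and acknowledge that 48 hours has narrow support and may not be optimal.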